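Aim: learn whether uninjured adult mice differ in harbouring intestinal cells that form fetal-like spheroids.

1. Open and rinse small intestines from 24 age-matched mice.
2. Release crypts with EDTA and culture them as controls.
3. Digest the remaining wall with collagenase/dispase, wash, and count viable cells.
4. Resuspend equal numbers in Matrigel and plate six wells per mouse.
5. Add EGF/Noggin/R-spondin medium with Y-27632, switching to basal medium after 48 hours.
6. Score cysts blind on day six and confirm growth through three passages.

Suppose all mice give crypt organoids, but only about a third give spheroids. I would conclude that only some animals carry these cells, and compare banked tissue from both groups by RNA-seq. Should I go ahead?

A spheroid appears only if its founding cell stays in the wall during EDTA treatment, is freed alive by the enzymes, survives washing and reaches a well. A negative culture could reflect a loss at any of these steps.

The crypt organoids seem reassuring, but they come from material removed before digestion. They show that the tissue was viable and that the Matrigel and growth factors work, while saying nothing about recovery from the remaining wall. Counting viable cells guards against a grossly failed digest, although it cannot identify founders. There is also a further requirement that no control tests, which is that a founder must begin growing once plated. Is a format suited to intact crypts adequate for cells freed from the wall? All six wells use the same format, so their agreement cannot answer that.

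Nor can the answer be deduced. It has been observed experimentally with this material that suspending the digest directly in Matrigel yields spheroids from only a minority of animals, even with Y-27632. When the cells first attach to the surface of set gel and are covered afterwards, most or all animals yield them. Why attachment helps is unproven, and the observation comes from a single laboratory, so it deserves a local check. It nevertheless means that RNA-seq could compare groups created by an inefficient plating step.

The conclusion and sequencing should wait. Replace step 4 by spreading the cells in liquid growth medium over set Matrigel, allowing one hour at 37°C, removing the liquid and covering the attached cells with more gel. In a few pilot mice, split each digest between this method and direct embedding. An animal that is positive in either format cannot be said to lack the cells.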